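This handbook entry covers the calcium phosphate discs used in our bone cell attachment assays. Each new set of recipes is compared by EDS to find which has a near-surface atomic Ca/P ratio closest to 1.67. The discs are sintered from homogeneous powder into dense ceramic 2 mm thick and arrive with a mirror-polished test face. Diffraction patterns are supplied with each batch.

1. Measure the test face directly, with the disc intact. Face-on readings can mislead on rough or thin layered coatings, such as anodized titanium, where Ca/P may run up to about 0.5 above the value from a polished cross-section. These discs are flat and uniform far beyond the beam's reach, so cutting would only expose an equivalent face.
2. Apply a thin carbon coat, ground the disc and mount it level. The ceramic otherwise charges, and quantification assumes a known geometry.
3. Collect spectra at 12 kV from at least three separate areas, preferably on replicate discs. Keep settings constant so that recipes can be compared, and measure a hydroxyapatite standard to check the instrument.
4. Divide calcium atomic percent by phosphorus atomic percent for each area. Weight percentages would give a different ratio.
5. Rank recipes by the distance of their mean from 1.67, and report the spread so that near ties are visible.
6. Check the diffraction patterns, because a mixture of phases can match the target by coincidence.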